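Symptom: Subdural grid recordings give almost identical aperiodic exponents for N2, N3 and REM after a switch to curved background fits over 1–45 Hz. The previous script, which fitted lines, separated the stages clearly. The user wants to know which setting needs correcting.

This is expected, so keep the settings and change the outcome. From log10 P(f) = b − log10(k + f^χ), calculate knee frequency, k^(1/χ), and compare that across stages. It should be lowest in N3. A lower knee puts more of the spectrum on the decline, which is why the old lines steepened. The exponent χ barely changes among these stages and need not match broadband or 30–45 Hz slopes. Exact equality is unproven, so test χ against an equivalence margin justified independently of your results.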